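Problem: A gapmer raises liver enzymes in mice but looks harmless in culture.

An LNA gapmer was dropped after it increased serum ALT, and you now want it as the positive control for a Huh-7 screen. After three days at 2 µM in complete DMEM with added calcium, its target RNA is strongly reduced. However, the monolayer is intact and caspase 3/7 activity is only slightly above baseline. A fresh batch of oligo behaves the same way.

Viability and caspase readings from glucose-fed hepatoma cells can understate mitochondrial injury, because these cells obtain much of their ATP from glycolysis. Such injury appears to be part of gapmer hepatotoxicity. Your knockdown shows that the oligo gets in, so change the sugar before working on delivery. On galactose, the cells need their mitochondria, and a toxic gapmer can produce far clearer death and caspase activation.

**Remedy**

1. Mix 43.55 mL glucose-free DMEM with 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. This gives 10% serum, 10 mM galactose and 9 mM added calcium. A base with 4 mM glutamine and 1 mM pyruvate is conventional. Check the bottle, since "low glucose" still means about 5.5 mM.
2. Make an otherwise identical medium with glucose.
3. In both media, titrate your gapmer and one that mice tolerate up to 2–3 µM. Include oligo-free wells.
4. Sample from day two through day five, and keep the times that distinguish the two oligos best. Allow about two days for toxicity to begin and three for cell loss.
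5. Subtract background from all readings. Divide each by the oligo-free value for the same sugar and calcium, because galactose alone alters growth.

**Confirming the fix**

Untreated galactose cells must look healthy, and the toxic and tolerated oligos must separate. Derive your screening cutoffs from that pair, and count dose-dependent responses even when they occur only in galactose. A stronger response there suggests direct or indirect mitochondrial involvement. Check death with propidium iodide and depolarization with JC-1.

**If the problem persists**

The mouse injury may involve immune responses or RNA off-targets absent from human cells. This remedy also rests on very little gapmer evidence, so try several compounds with known animal outcomes before adopting it routinely.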